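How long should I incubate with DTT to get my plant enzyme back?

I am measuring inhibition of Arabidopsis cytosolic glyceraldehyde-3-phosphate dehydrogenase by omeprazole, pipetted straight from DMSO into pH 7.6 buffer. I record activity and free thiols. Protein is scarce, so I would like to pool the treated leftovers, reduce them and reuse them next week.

Keep the leftovers separate until one aliquot proves recoverable. Measure activity and thiols, give it 5 mM DTT for 15 minutes, then spin, desalt, remeasure protein and repeat both assays. Reuse requires both to return to untreated levels. Activity that simply stops falling means you quenched free drug.

The familiar cleavable disulfide comes from acid-activated omeprazole. Unacidified drug can form a resistant cysteine adduct, probably a thioether at benzimidazole carbon 2, which longer reduction would not cleave. That structure is tentative and proteins may differ, so let your aliquot decide.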